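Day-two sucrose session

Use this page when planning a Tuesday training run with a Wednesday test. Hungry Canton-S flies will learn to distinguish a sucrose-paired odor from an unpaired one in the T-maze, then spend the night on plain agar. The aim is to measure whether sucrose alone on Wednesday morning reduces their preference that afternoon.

Serve Wednesday's sucrose in odor-free agar vials. In Canton-S this weakens learned approach even a day after training, whereas sugar offered in the maze tubes fails to weaken it.

1. Starve for 16–20 hours before training, so that the flies feed readily. Keep the room at 23°C and 60% humidity for consistency.
2. Line 25 ml vials holding 3 ml of 1% agar with dried sucrose paper. Standard food and arabinose don't produce the loss.
3. Make matching plain-paper vials, so that handling and overnight forgetting affect both treatments equally.
4. Keep odorants off the bench, because a novel smell cancels the effect.
5. Tip both sets in together for five minutes. Two or ten also work, so a slight overrun is harmless.
6. Return everyone to sugar-free agar for three hours. Sucrose in these vials would weaken the controls too.
7. Test, dividing the excess of flies at the rewarded odor by the total. Average oppositely trained pairs to balance odor bias, and compare ten pairs per treatment.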